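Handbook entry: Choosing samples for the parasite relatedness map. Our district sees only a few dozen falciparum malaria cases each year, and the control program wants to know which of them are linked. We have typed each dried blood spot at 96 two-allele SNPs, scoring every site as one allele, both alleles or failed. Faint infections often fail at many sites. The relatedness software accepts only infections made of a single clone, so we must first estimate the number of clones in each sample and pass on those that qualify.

A hasty selection can discard true single-clone cases and erase their links. With a generous maxCOI, THE REAL McCOIL's categorical method occasionally assigns many clones to samples without any heterozygous calls, especially those rich in missing or minor-allele calls.

1. Set maxCOI to the highest clone count credibly supported by independent local genotyping, and keep the starting value, M0, within it. This matters most, because homozygosity does not reliably exclude high estimates.
2. Confirm that each locus has at least 20 genotyped infections, the default minimum. Allele frequencies are fitted from these same samples.
3. Tabulate each sample's missing, heterozygous and homozygous minor-allele fractions. A high estimate with almost no heterozygosity is poor grounds for exclusion.
4. Rerun with other caps and starting values, and compare the lists of single-clone samples. Homozygous samples that jump are artifacts. Raise the cap if samples reaching it have heterozygosity supporting more clones.
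5. If local counts are unavailable, build the map under several caps. The supporting evidence comes from simulations, so check which of your own links persist.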